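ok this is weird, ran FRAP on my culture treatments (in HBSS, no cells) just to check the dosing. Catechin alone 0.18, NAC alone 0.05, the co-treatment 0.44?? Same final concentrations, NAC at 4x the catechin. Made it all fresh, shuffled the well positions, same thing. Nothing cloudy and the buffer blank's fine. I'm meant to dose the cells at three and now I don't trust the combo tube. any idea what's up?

Your combo tube is probably fine, and this is most likely chemistry happening in the FRAP well. Thiols like NAC reduce the iron reagent slowly on their own at pH 3.6, but can greatly inflate a phenol's signal. With fourfold NAC, about double the 0.23 you'd expect from adding them is unsurprising. The mechanism isn't settled, but NAC may regenerate oxidised catechin or form adducts that can reduce more iron.

The other candidate is a repeated dilution error in the combo recipe. You can separate the two in about 15 minutes:

1. Prepare each compound alone at twice its final concentration. Add half your usual sample volume of each straight into one well, then add FRAP reagent.
2. Run the combo tube alongside, plus each double-strength solution diluted with an equal volume of HBSS. Read everything at your usual time.
3. If the singles repeat and both mixtures give about 0.44, the boost comes from the pairing, so go ahead and dose. If the well mixture gives about 0.23, suspect the tube's preparation and replace it.

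If time runs short, dose at three with equal volumes of those double-strength solutions, combined just before use. Check the pH, since unneutralised millimolar NAC can acidify HBSS.

For future dosing checks, run FRAP on the singles before combining them, or check the combo by the copper-based CUPRAC assay, where the two signals should add up. The 0.44 doesn't tell you the mixture's concentration or whether the two will act synergistically in cells.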